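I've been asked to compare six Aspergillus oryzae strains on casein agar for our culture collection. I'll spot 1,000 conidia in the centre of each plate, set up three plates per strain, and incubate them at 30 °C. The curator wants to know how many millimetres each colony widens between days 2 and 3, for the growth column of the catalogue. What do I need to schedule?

This fungus on casein makes me think about halos first. At 30 °C it grows over its own clearing, so a protease score taken straight from the incubator can be too low or falsely negative. If I were scoring enzyme production, I'd consider following the three warm days with seven at 4 °C. That is a workable way to get readable halos, though it isn't proven better than other timings.

But the catalogue column is for growth. I need the colony edge, and I can see that whether or not it covers any clearing. A week in the refrigerator would contribute nothing to a measurement of expansion at 30 °C, and I have no use for an acid flood either.

I'll measure two perpendicular diameters per colony on day 2 and again 24 hours later. Subtracting the first mean from the second gives the diameter increase in millimetres per day. I'll take both readings straight from the incubator and send the curator each strain's average and range.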